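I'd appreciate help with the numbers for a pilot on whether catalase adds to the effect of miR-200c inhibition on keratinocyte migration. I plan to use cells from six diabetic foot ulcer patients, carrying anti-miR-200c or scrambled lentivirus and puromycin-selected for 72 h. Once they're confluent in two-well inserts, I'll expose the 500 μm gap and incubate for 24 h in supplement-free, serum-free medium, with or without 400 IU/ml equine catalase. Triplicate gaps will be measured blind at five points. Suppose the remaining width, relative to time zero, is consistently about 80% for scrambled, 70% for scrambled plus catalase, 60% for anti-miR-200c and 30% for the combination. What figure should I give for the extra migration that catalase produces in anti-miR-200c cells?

Remaining width first needs converting to closure. Scrambled cells close 20% of the gap, scrambled cells with catalase 30%, anti-miR-200c cells 40% and the combination 70%. For a 500 μm gap, these correspond to 100, 150, 200 and 350 μm.

Calling the difference migration assumes that it is not mainly due to cell division, which either treatment could affect. To explain the result, catalase would have to generate enough extra cells near the gap to advance each edge a further 75 μm, roughly a few cell widths, within a day. These are confluent primary keratinocytes from diabetic ulcers, held without serum or growth supplements for about one normal cell cycle at most. Division should be limited, and early closure under such conditions comes mainly from crawling and spreading. A small contribution is possible, but it is unlikely to account for a difference this large. Puromycin selection is also shared by the two groups being compared, so it cannot readily explain the catalase effect.

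The figure to give is an extra 30 percentage points of gap closure in 24 h, from 40% to 70%. That equals 150 μm in total, or about 3 μm/h per edge, and represents 1.75 times the closure with anti-miR-200c alone. Catalase adds only 10 points in scrambled cells, so the combination exceeds a simply additive effect by 20 points, which is a separate figure describing the interaction.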